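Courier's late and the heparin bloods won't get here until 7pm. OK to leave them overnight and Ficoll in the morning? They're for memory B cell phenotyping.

Yes, that's fine for memory B cell phenotyping. The main subsets hold up well overnight in heparin, ideally with processing within about 24 hours of the draw, so start first thing.

Keep the tubes capped at room temperature, around 18 to 22°C, out of the light and on their sides or on a very slow rocker. Don't refrigerate them, as chilled blood separates poorly. Take them out of the shipping box when they arrive, especially if there are cold packs in it.

In the morning, dilute at least 1:1 with room temperature PBS and spin over Ficoll at 400 g for 30 minutes with the brake off. Expect a slightly lower yield and more granulocytes and red cells at the interface. Use a viability dye and a CD3/CD14/CD16 dump, report subsets as a percentage of B cells, and do a brief red cell lysis if the pellet is very red.

The exception is if you also need plasmablasts, which die off quickly, or labile markers such as CD62L and chemokine receptors. For those, or if the blood will be well over 24 hours old by morning, I'd process tonight. Otherwise, just record the draw and processing times so you can check later whether this batch stands out.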